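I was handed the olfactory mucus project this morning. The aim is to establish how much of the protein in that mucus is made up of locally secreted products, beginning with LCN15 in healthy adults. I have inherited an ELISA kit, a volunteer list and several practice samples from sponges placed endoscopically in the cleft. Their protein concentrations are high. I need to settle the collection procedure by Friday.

Those high concentrations tell me only that the sponges absorbed protein. The endoscope does not establish its origin either. Olfactory tissue is scattered deep in the cleft, and the sponges probably picked up mainly respiratory secretions. Saline pooled there with the head inverted should give me around ten times more LCN15 per unit protein, despite being far more dilute.

I will therefore make head-down lavage our default. Each volunteer will kneel with their forehead on the floor while I put 1 mL of saline at 37°C into one nostril. After one minute they will stand and let it drain into a tube, which goes straight into liquid nitrogen and then to −80°C. Dividing LCN15 by total protein will cancel the dilution.

I also need a ten-minute nostril sponge as a respiratory reference. The lavage ratio divided by the reference ratio gives enrichment, and a low value will send me back to check posture. The evidence beyond LCN15 is lacking, so I will test both methods in opposite nostrils for each new target.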